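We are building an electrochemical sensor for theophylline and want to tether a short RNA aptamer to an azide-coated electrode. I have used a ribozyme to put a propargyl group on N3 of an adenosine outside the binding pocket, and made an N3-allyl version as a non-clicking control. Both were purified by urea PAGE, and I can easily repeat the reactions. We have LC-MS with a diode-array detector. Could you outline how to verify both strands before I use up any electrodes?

The most important thing is to expect your purified propargyl aptamer at +28.03 Da relative to the unmodified strand. Simply adding propargyl puts you 10 Da too high. Alkylation at N3 invites water to attack C2 and open the ring, and the formamide then deformylates during the gel workup, so allowing only for hydration puts you 28 Da too high. You are left with a stable aminoimidazole whose alkyne is still available for tethering.

Start by writing out the search list. For propargyl, the intact, hydrated and deformylated shifts are +38.02, +56.03 and +28.03 Da. For allyl, they are +40.03, +58.04 and +30.05 Da. The propargyl strand should be essentially all in the last form. The allyl strand converts only partly, so several peaks there need not mean a bad preparation.

Next, repeat the reactions on a small scale and measure fresh crude aliquots beside the purified strands and untreated aptamer. For propargyl, +38 before the gel and +28 afterwards is the signature you want. It gives you no reason to suspect formylation, two methyl groups or a ruined handle.

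Then test function in solution. Couple a little purified RNA to biotin azide with copper catalyst and run a gel. The propargyl strand should shift, and the allyl control should not.

If anything remains ambiguous, digest the propargyl strand to nucleosides and use positive-mode extracted ion traces. The final product is at m/z 296.13, the formamide at 324.13 and the intact adduct at 306.12. Your diode array may show nothing but a smaller adenosine peak, because the product seems to be a weak absorber at 260 nm and can hide under guanosine. Should 306.12 survive purification, check its retention against the stable N1, N6 and 2′-O propargyl isomers.

Bear in mind that this route is deduced from masses, atomic substitutions and click behaviour in short RNAs. Its rate and the part of the purification that drives it are unknown. If you move to columns or HPLC, search for all three forms and go by what you find.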